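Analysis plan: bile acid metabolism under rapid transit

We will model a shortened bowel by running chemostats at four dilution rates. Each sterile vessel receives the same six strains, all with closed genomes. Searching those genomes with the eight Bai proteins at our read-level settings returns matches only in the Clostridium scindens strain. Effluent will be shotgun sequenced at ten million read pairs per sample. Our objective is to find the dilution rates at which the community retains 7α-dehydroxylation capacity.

**Source of the counts.** Every gene count is made of DNA fragments that align to a Bai reference, whichever organism released them. In undefined communities such as patient stool, nonproducers probably contribute homologs of baiA, baiB, baiCD, baiF and baiH. A summed score can then stay high after the last producer has gone, and the call has to depend on baiE. In our vessels, the five companion genomes yield no matches, so they cannot sustain the score after C. scindens washes out. We will therefore use the conventional sum over all eight genes.

**Steps.**

1. We will trim reads, remove duplicates and map to the six genomes as a routine check of culture identity. Contaminated runs will be repeated.
2. We will align reads to the Bai proteins of our own strain at 80% identity over 30 residues. No wider reference set is needed, as there are no unknown carriers.
3. We will count each fragment once, sum across the genes, and divide by combined gene length in kilobases and by millions of read pairs.
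4. We will score capacity as detected when a sample has at least two independent fragments and exceeds the extraction blanks from its batch.
5. We will plot the normalized sum over time at each dilution rate, treating the vessel as the unit of replication. Retention will mean a signal that persists at steady state.

**Sensitivity.** The expected yield is approximately read pairs multiplied by carrier abundance and by the fraction of its genome targeted. The eight genes make up about 0.25% of the genome, so a carrier at 0.1% should give about 25 fragments. A single 500 bp gene would give only one or two, which makes pooling especially useful near washout.

**Reporting.** Samples without signal will be described as below detection. Any claim about actual conversion will rest on deoxycholic acid measured in the effluent.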